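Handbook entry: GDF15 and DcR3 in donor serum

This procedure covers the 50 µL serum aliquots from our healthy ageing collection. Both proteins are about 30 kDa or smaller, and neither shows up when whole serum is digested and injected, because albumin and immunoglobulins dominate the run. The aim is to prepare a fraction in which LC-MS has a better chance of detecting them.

1. Dilute the aliquot with 50 µL of pure water, never buffer. Added salt makes small targets precipitate with the abundant proteins.
2. Mix in 150 µL of acetonitrile, giving 60%, because 50% clears less albumin. Skip urea, as the solvent itself partly denatures proteins.
3. Sonicate in a 20 °C bath, then pellet at 12,000 × g, allowing 10 minutes each. Vacuum-dry the supernatant, which should hold the targets.
4. On first use, immunoblot both fractions for each target, since serum's own salt can shift the separation.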